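A detector recognises one local feature, so it can overlook relatives of the molecule on which it was validated. Bovine testis galactosidase, used to reveal terminal galactose on sugar chains, works on ordinary standards but cannot remove galactose attached to another galactose in zebrafish egg chains. Those chains score negative while the controls look perfect.

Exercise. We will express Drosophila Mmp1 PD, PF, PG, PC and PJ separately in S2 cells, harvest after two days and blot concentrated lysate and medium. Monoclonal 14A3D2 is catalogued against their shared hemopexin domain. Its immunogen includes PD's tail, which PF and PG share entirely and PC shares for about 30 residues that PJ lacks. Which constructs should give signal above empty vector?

Solution. One reagent faces five named variants, and its success with one says little about any that differ where it binds. The antibody stands in for the enzyme, PD for the ordinary standard, and an isoform without the epitope for the resistant chain. Trusting the listed domain predicts five positives, and would make a blank lane look like failed transfection. Trusting the name PD predicts only one.

Instead, compare each protein with the entire immunogen. PD, PF and PG are identical and should all react. PC and PJ match only in part, so alignment alone cannot decide them. In practice PC reacts and PJ does not, which suggests an epitope in those 30 residues beyond the domain. Expect four positives, with membrane-anchored PC mainly in lysate. To verify PJ expression, tag it and probe with anti-tag from another species in a second fluorescence channel, where it should give a tag-only band.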